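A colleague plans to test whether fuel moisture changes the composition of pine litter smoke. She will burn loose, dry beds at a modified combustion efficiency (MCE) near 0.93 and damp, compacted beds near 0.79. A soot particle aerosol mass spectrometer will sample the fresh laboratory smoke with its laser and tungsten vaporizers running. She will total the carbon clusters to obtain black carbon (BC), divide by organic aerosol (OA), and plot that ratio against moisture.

The damp beds will smolder, so the treatment itself changes how well BC is measured. In their smoke, C₅⁺ and larger clusters supply about 90% of apparent BC and lift BC/OA above thermal-optical values. The full sum works for the dry, flaming beds. Only the wet end of her plot would be inflated, distorting the moisture effect.

She should calculate BC from C₁⁺–C₄⁺ alone (m/z 12, 24, 36 and 48), which brings laser-on BC/OA into line with thermal-optical analysis for both kinds of bed. She should also collect parallel filters and compare both sums with them, particularly if any burn lands at an intermediate MCE, where the behavior is unknown.

Why would damp litter give so many large clusters? Probably the laser chars organics in the smoke, although organic ions overlapping the cluster peaks could also be responsible.

The plan can go ahead with the sum ending at C₄⁺ and the filter check added. Wherever neither sum matches, she should plot the filter ratio.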